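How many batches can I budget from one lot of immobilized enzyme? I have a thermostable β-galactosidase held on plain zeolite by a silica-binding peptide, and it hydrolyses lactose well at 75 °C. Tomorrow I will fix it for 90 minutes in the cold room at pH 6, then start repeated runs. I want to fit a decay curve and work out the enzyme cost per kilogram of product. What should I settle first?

Most people fix with 0.5% glutaraldehyde, but that briefly in the cold it leaves much of the enzyme detachable, so your curve could confuse leaching with inactivation. Zeolite lacks amines, so the proteins must link to each other. Use 10% final glutaraldehyde for your 90 minutes at 4 °C, then wash three times. That may roughly double the activity retained after elution, although evidence is limited. Before fitting anything, give a sample three five-minute rinses in 1 M betaine, pH 6. These should extract activity only from an unfixed control.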